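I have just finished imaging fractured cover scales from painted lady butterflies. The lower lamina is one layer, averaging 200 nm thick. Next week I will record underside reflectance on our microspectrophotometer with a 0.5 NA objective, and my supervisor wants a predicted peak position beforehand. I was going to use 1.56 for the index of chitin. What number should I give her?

Tell her roughly 445–485 nm, which is redder than the textbook calculation gives.

First, make sure your mean comes from at least twelve readings across three cover scales, each viewed at the tilt where the visible face changes from upper to lower.

Next, use λ = 2nd·cosθ/(m + ½), where θ is the internal angle. With n = 1.56, d = 200 nm and m = 1, normal incidence gives 416 nm. Average over your thickness spread and illumination cone. The objective brings the peak to about 405 nm.

Then make the largest adjustment by adding 40–80 nm to every peak and trough. Real laminae tend to reflect as if they were 20–25 nm thicker than their sections. Nobody knows why, since tilt is too small an effect and deducting metal coating enlarges the discrepancy.

Finally, test this on your instrument, because not every lab finds the same shift. Pair sections and spectra at several thicknesses, fit one offset, and try it on fresh specimens. Troubleshoot if the shapes disagree or the offsets jump around.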